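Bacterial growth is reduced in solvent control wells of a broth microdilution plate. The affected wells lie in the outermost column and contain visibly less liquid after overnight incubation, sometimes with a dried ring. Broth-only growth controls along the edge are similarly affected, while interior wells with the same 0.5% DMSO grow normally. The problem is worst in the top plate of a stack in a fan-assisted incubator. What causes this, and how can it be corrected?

This is an evaporation edge effect. Moving air dries the outer wells, particularly in the exposed top plate, concentrating the broth until growth suffers. The DMSO is not responsible, since interior solvent controls grow normally and edge wells without it are affected too.

- Put the lidded plates in a closed plastic box with damp paper towels, or a loosely closed bag, away from the fan. This is usually the most effective fix.
- Fill the perimeter wells with 200 µL of sterile water or broth, and keep samples and controls in the inner 60 wells.
- Stack no more than four plates high, with a water-filled dummy plate on top, and incubate only for the specified time, usually 16 to 20 hours.
- If all 96 wells are needed, use an adhesive seal or plates with a fillable moat. Breathable film suits strongly aerobic organisms but still needs humidity.

To confirm the fix, incubate a plate containing the same inoculated broth in every well at the top of the stack. Edge and center wells should finish with similar volumes and turbidity. If drying persists, switch to a humidified incubator or one without a fan.

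Repeat any MICs that depended on affected wells or controls, because evaporation also concentrates the drug and can make it look more potent.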